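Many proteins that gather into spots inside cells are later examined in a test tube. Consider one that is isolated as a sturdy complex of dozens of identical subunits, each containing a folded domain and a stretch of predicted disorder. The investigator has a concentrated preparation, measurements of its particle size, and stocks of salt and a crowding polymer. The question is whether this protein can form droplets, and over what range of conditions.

The first variable to control is oligomeric state. Segments that are flexible in a free subunit may be folded and occupied within a complex. Adding polymer directly then produces clumps of complexes, and a protein capable of condensing is scored as incapable. The remedy is to release the subunits first and keep them free throughout the assay.

Begin with a urea titration, measuring size by light scattering and secondary structure by circular dichroism. A partial loss of helicity can accompany disassembly, but the core must remain folded. Select the lowest concentration that dissociates the complex, since urea opposes condensation as well.

Next, premix the protein with urea, and only then introduce polymer and salt. If the premix supplies a fraction f of the volume, the second solution requires a urea concentration of (target − f × premix concentration)/(1 − f). Thus a 4 M premix making up one third of a 3 M sample requires 2.5 M in the remainder. A possible final composition is 32 µM protein, 3 M urea, 100 mM NaCl, 10% (w/v) PEG 8000 and 20 mM HEPES at pH 7.6. This recipe rests on one protein and should be adjusted to the titration.

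Prepare parallel samples in plain buffer, in urea, and in PEG with salt. Measure turbidity at 350 nm after five minutes at room temperature, and classify each sample by differential interference contrast microscopy after fifteen. Scattering alone cannot identify droplets.

Wherever possible, also examine an assembly-defective mutant without urea. Its condensation indicates that freeing the subunits suffices, without denaturation. The mutant is also the better material for mapping protein and salt dependence. Assess fluidity separately through fusion, wetting or photobleaching recovery.

The procedure does not apply when unfolding precedes dissociation or when oligomerization drives condensation. Even a positive result leaves open whether the spots in cells are condensates.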